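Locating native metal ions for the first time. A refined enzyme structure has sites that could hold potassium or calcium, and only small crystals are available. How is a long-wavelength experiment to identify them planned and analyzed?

Collect on both sides of the calcium (4.04 keV) and potassium (3.61 keV) K edges, at about 4.15, 3.75 and 3.50 keV. This needs a vacuum beamline such as Diamond I23, so ask staff about mounts early.

Small crystals help because they absorb less. Remove excess liquid and keep both ions' concentrations unchanged during cryoprotection. Collect 360° per energy at low dose, interleaving energies on each crystal, and merge isomorphous crystals if necessary.

Apply absorption corrections, keep Friedel mates separate, and calculate model-phased anomalous difference maps with ANODE at a common resolution. Trust peaks above about 5σ, using sulfurs as internal standards. Calcium largely vanishes between 4.15 and 3.75 keV, and potassium between 3.75 and 3.50. Drops at both suggest mixed occupancy. Cross-check oxygen distances, about 2.4 Å for calcium and 2.8 Å for potassium.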